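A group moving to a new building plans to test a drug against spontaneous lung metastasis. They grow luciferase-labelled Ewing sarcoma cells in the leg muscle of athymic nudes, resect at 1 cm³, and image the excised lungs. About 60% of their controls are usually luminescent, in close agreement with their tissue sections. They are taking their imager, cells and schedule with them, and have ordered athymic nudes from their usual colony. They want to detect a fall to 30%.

**1. When would a historical luminescent fraction be a poor basis for planning?**

It can mislead after a change of host strain. The new host may carry metastases just as often, but keep them below the size that imaging detects. Scoring and power should then rest on histology.

**2. Does that concern apply to this move?**

No. The mice are the same strain from the same colony, and the cells, timing and instrument are unchanged. Imaging already agrees with sections in this host, so the group should keep luminescence as its endpoint. Evidence for the strain effect is itself sparse and varies between laboratories. Anyone who does switch hosts should check it by imaging and sectioning the same lungs.

**3. How many mice are needed?**

Use the ordinary comparison of two proportions, with a = 0.6, b = 0.3 and their mean m = 0.45:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

About 42 evaluable mice per arm give 80% power at two-sided 5% significance. The group should add its usual allowance for losses.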